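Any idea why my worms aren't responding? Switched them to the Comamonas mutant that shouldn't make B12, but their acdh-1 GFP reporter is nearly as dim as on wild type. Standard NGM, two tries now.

Most likely they're still getting B12, since very little represses acdh-1. Mothers pass it to their eggs, and transferred worms bring live wild-type Comamonas along. Bleach worms kept on OP50 for two or three generations, then put the L1s on mutant, wild type and OP50, using one plate batch.

If only OP50 gives bright worms, suspect the mutant culture. Restreak on selection, confirm the mutation by PCR and try an independent mutant.

If OP50 worms are dim too, suspect B12 in the peptone, and try another lot or soy peptone. Should they stay dim even with added propionate, thaw a fresh reporter stock.

Compare young adults at a fixed exposure, and include mutant plus 64 nM B12, which should turn any restored signal off.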